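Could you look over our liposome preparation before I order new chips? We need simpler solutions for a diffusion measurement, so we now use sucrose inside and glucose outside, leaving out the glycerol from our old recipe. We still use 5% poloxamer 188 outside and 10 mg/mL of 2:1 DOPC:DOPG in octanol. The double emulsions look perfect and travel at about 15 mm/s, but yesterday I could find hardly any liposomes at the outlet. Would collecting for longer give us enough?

Longer collection will help little if the liposomes are bursting. Once glycerol is gone, 5% poloxamer can rupture them while they shed octanol. It isn't inevitable: experience ranges from near-total failure to consistently intact batches, and the reason is unknown.

1. Run a few minutes' worth with encapsulated dye and labeled lipid, since brightfield easily misses liposomes. Abundant filled spheres mean the surfactant can stay. Escaped dye and bare oil drops with few spheres point to bursting.
2. If they burst, lower the outer poloxamer to 1 mg/mL (0.1% w/v) and use 0.2 mg/mL inside. Do this before anything else.
3. Should the survivors keep their oil pockets, reduce the speed to around 1 mm/s for half a minute, with droplet diameter about 1.2 times channel height.
4. Your lipid may also be too dilute for separation. Try about 35 mg/mL at your ratio, or reverse the ratio and use 25 mg/mL.
5. Detach stubborn pockets with a one-minute spin at 2,000 × g.

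These numbers reflect one salt-free system, so let your own count of dye-filled liposomes decide.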